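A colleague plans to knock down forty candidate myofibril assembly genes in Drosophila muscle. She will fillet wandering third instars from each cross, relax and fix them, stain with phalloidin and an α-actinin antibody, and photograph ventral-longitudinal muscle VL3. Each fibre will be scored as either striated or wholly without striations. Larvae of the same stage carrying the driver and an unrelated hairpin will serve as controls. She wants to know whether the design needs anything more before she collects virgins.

The thing to consider in a comparison like this is whether the crosses might yield larvae of different sizes. In relaxed ventral-longitudinal muscles, bigger larvae tend to have longer sarcomeres, and that very probably remains true among third instars. A knockdown that merely stunts growth could therefore seem to shorten sarcomeres, even with the stage matched. Labs have had differing results on the relationship, so anyone measuring lengths should test it in their own stock.

That test involves preparing about 20 control third instars of assorted sizes in the same way and plotting sarcomere length against fibre length for one muscle. The slope, multiplied by the gap in mean fibre length between genotypes, estimates what size could contribute. If that is an appreciable share of the effect, fibre length has to be matched or adjusted for.

Her score, however, is whether a fibre has any striations at all. A small larva with closely spaced Z-discs is plainly striated, and so is a large one with widely spaced Z-discs. A modest change in spacing cannot move a fibre from one category to the other. The extra dissections would not alter a single call, and restricting fibre length would only discard usable animals.

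Her routine is the right one:

1. Collect wandering third instars from the knockdown and control crosses.
2. Relax, fix and stain them side by side, so that a failed stain is not mistaken for a lost pattern.
3. Image VL3 in the same segments with the same settings.
4. Score the images with the genotypes hidden.
5. Record the fraction of unstriated fibres in each larva, and compare each line with the control, counting larvae as the replicates.

She should set up the crosses and run the screen as planned.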